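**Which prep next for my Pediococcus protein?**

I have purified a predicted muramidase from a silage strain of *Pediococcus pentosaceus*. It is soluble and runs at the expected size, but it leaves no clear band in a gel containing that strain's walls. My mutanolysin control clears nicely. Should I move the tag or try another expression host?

**Best answer**

A clear band records wall material leaving the gel, so an enzyme can cut bonds and still be invisible. Heavy cross-linking probably keeps lightly cut walls in place, and a powerful control like mutanolysin won't warn you about that.

Before recloning, try autoclaved whole cells of a poorly cross-linked mutant of your silage strain. The template is the *Enterococcus faecalis* triple class A penicillin-binding protein knockout, but check your own candidate's muropeptides for an increased monomer share. Grabbing a different *Pediococcus* from the freezer may just lower sensitivity.

Use exponential cultures to cast four gels at roughly 0.2% weight/volume: mutant and parent, each with and without trichloroacetic acid stripping. Taking off wall polymers can wipe out activity or enhance it. Renature for 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton. Stain with 1% methylene blue in 0.01% potassium hydroxide.

This trick has only one enzyme behind it, hence the parental gels. Also test your protein on walls in solution, since poor refolding could leave all four gels blank.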